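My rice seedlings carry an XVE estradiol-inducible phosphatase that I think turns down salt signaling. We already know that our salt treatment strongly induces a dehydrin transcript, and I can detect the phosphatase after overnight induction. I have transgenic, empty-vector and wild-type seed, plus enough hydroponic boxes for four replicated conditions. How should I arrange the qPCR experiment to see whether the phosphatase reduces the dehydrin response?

First, commit two conditions to salt-stressed empty-vector seedlings, one with estradiol and one with its solvent. Give the phosphatase line the same pair. Because salt induction is established, unsalted boxes can wait, though you will need them to study baseline expression.

Testing only the phosphatase line would credit the enzyme with anything estradiol or activated XVE does. In Arabidopsis, estradiol can weaken MEcPP-driven unfolded protein response markers even without XVE. The evidence is slim and does not establish an effect in salted rice, but your empty-vector pair will check for one directly.

Treat established seedlings side by side, keeping estradiol exposure as low and short as reliable induction allows. Express each box's result as reference Ct minus dehydrin Ct. Find the mean estradiol-minus-solvent difference in each genotype, then subtract the empty-vector difference from the phosphatase difference. The remainder is the enzyme's log2 effect, which you should test as the two-way ANOVA interaction and report with its confidence interval. Parallel declines would give no support to your hypothesis. Also compare the two solvent groups for signs of leaky expression or insertion effects.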